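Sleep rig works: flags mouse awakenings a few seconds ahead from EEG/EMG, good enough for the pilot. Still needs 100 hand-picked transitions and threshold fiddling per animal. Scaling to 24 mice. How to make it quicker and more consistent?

Use one pooled detector, with automatic labelling and calibration for each mouse.

1. Standardise electrode placement, gain and filters, and record a 24-hour baseline after recovery and habituation.

2. Score it automatically, for example with AccuSleep or Somnotate. Define awakenings once, say 10 seconds of wake after at least 40 seconds of sleep, and refine onset from the EMG rise, since scoring epochs are too coarse. Check against the existing hand labels.

3. Normalise log EEG band powers and EMG amplitude to each mouse's NREM median and interquartile range. This should remove much of the fiddling.

4. Fit the current detector, or a regularised logistic regression, across the pilot mice. Include plenty of uninterrupted sleep, treat REM separately, and use only causal filters.

5. Have a script set each threshold to the same false alarm rate, perhaps two per hour of sleep.

6. Validate on continuous recordings, leaving out one mouse at a time, and report sensitivity, false alarms and lead time. Expect some drop, since hand-picked transitions tend to be the cleanest.

Try this on three or four new mice, then freeze the pipeline and spot-check about 20 events each. If a mouse fails, inspect its signals first, then fine-tune on 20 to 30 corrected transitions. Calibrate only on baseline days, so treatment effects aren't normalised away.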